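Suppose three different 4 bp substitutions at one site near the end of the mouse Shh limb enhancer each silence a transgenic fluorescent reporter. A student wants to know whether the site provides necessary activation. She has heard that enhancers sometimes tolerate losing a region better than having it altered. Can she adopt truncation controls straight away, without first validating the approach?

Yes. A substitution both removes a site and leaves altered surroundings, so silence cannot distinguish their effects. Truncation removes both, and this enhancer can survive truncation past a silencing substitution, most plausibly because local damage shuts down the remainder.

Hence, loss with both designs supports activation. Disagreement calls for inverting the segment, with and without substitution, to test arrangement. Truncation might also remove an opposing repressor, so mutate neighbors alone and with the substitution before excluding activation. Long-range dispensability requires native editing.

She should run two nested truncations beside her full-length reporters.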